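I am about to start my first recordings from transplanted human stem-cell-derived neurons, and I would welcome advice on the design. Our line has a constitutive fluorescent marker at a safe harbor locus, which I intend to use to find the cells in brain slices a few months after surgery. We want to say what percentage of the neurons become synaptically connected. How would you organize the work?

Build the work around finding out how many grafted neurons you can still see. Safe harbor markers can fade as progenitors turn into neurons, so following fluorescence may steer you away from mature cells and lower your percentage. There is no reliable figure for this loss that you could borrow.

1. Verify that almost every cell fluoresces before surgery, and watch a sister culture as it differentiates.

2. Give most care to the histology. In each animal, locate neurons using human nuclear antigen and MAP2 alone. Only then reveal the marker's own signal, matched to live slices, and count the fraction f that you could have targeted.

3. Record from bright, faint and unlabeled cells. Fill them with a contrasting dye, note their positions, and stain to establish that they are human neurons.

4. Multiply the connected proportion of visible neurons by f, multiply that of invisible neurons by 1 − f, and add the two.

If nearly all human neurons stay visible, your original plan is sound. Otherwise, without recordings from unlabeled cells, state that more mature, connected neurons may have been missed.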